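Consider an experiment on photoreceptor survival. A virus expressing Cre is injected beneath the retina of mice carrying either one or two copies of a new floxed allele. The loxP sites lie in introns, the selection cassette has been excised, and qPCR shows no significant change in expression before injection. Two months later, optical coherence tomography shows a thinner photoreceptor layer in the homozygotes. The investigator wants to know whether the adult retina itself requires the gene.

Injecting both groups controls for surgery, virus and Cre. However, only the homozygotes have spent their lives without an unmodified copy of the gene. Intronic insertions can disturb regulation or RNA processing enough to nearly abolish protein while a short qPCR amplicon persists. These retinas might have been thin regardless of treatment.

The essential addition is a group of fl/fl mice given a virus lacking Cre. Image them alongside similarly treated fl/+ mice and both Cre groups, all at the same age. Before photoreceptors are lost, detect transcript and protein on adjacent sections, using an antibody that distinguishes paralogs. Transcript without protein in the absence of Cre indicates a defective allele. Also look for known null phenotypes elsewhere, and check that heterozygote intercrosses yield about 25% homozygotes.

Normal protein and thickness without Cre support a requirement in the recombined cells, which a reporter can identify. With partial thinning, credit local deletion only with the excess. With equal thinning, report a constitutive hypomorph whose site of action is unknown.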